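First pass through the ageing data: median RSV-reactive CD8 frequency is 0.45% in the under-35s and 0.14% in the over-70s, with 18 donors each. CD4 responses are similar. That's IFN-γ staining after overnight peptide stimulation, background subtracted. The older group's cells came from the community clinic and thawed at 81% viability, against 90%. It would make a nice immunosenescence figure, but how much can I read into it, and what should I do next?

I wouldn't call it immunosenescence yet. Your CD8 gate probably includes MAIT cells, which decline with age. In long stimulations, IFN-γ from true responders can make them produce IFN-γ too, and background subtraction won't remove it. That could give your CD8-only difference, though it needs checking for RSV and is less likely if brefeldin went in early.

First regate without MAIT (Vα7.2+ CD161-high) and γδ cells. If you lack those markers, add them and repeat a few donors per group, comparing eight hours with overnight.

Age is also confounded with collection site, and delayed processing can affect CD4s and CD8s differently. Compare time from draw to freezing, and plot response against viability within each group. Check event counts and any positive controls too. Weak CEF or anti-CD3 responses would raise concern about handling, whereas PMA can mask it.

If the gap survives, collect both ages at one site with identical processing. Failing that, split several young donors' blood and handle half the clinic's way. Thaw groups together and rest them overnight. RSV multimers in donors with suitable HLA types would then help distinguish fewer cells from poorer function.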